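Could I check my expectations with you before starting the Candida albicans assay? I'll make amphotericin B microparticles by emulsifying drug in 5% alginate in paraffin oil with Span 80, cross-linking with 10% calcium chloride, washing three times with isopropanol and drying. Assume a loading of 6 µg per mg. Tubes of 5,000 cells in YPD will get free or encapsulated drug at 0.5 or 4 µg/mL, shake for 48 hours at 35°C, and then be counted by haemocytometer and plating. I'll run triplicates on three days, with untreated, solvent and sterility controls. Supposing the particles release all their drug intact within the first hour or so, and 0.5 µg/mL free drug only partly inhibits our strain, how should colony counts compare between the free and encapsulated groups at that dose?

I'm asking what the encapsulated tubes contain that the free-drug tubes don't. Mainly it is the carrier, and neither untreated nor solvent controls would reveal an effect of that. At 6 µg per mg, the 0.5 µg/mL dose brings about 83 µg/mL of particles. To change the comparison, that amount would have to inhibit Candida noticeably in rich medium. Calcium alginate is essentially inert towards yeast and is routinely used to immobilise living cells at far higher concentrations. Even if a tenth of the particle mass were calcium, it would add only about 0.2 mM, which is easily tolerated. Washing and drying should leave little isopropanol, oil or Span 80, so carrier toxicity looks unlikely.

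Next I wonder whether equal nominal doses give equal exposure. A partly inhibitory dose sits on a steep part of the response curve, so a modest difference in available drug could show. But I'm taking your loading as correct and release as complete and intact. That leaves a delay of about an hour, during which freshly inoculated cells would manage one division at most, and probably less. Such a head start could leave the encapsulated count slightly higher, but both groups then see the same drug for roughly 47 hours, with much the same degradation.

Finally, would counting errors cancel? On the haemocytometer they might not, since small particles can resemble yeast and appear in only one group. Particles cannot form colonies, though, and with so little carrier, vortexing before dilution should keep any extra clumping minor.

I therefore expect about the same colony counts for free and encapsulated drug at 0.5 µg/mL, with both below the untreated control and neither sterile. Under your assumptions, encapsulation offers no sustained-release advantage, and the carrier should add no appreciable killing.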